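A bacterial geneticist naturally assumes that a library knockout lacks only the gene on its label. Yet the Keio deletion of the E. coli activator yqhC also clips off the start of its target, yqhD. The target enzyme then seems wholly dependent on the activator, whatever the truth.

In fission yeast, a frameshift meant to stop a mobile element's integrase from inserting DNA removes the protein altogether, along with its separate help in recombination. The cost of blocking insertion is therefore overstated. Each tool takes away more than its user intended.

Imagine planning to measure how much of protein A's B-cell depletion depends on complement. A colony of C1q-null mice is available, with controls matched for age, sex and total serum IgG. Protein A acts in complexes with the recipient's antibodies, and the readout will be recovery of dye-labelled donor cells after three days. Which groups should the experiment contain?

The label "C1q-null" lists only the intended loss, and any unlisted one will be added to its account. The counterpart of the clipped neighbour, or of integrase's second job, is the antibody pool, which probably develops differently in these mice. If it makes poorer complexes, depletion falls and complement gets undeserved credit. A neater deletion would help the bacterial geneticist, but would still leave these mice growing up without C1q.

Instead, supply both genotypes with identical antibody, since equal totals can conceal subclasses of very unequal effectiveness. Cross genotype with protein A or vehicle, with and without added IgG, to make eight groups. Supplemented animals receive 1 mg of one polyclonal human batch intraperitoneally, a day before cell transfer. If mice are scarce, keep those four groups, and entertain a direct role for C1q only if the gap survives there.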